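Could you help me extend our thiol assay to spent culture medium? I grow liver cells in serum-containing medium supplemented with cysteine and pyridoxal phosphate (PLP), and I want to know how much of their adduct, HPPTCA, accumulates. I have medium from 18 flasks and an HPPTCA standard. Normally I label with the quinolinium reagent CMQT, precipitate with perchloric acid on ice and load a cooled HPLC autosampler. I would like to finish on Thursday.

The ice at your acid step is what stands out, because that is when HPPTCA starts to be labelled. Its sulfur is tied up in a ring that acid is thought to open, allowing unused CMQT to capture it. At room temperature, this takes roughly five hours and gives a product that lasts at least two days. Your cold routine could make the medium seem almost free of HPPTCA while cysteine, which labels in minutes, looks fine.

The timing comes from a single laboratory's plasma work, so start with a pilot on Tuesday. Inject one spiked preparation every hour after acidification and again on Wednesday. Lengthen the wait below if the peak levels off later.

1. Make fresh HPPTCA stock, keep it dark at 4 °C and use it within four hours. Spike pooled medium at 1–100 µM and process these standards with the samples.
2. Combine 50 µL medium, 50 µL of 0.2 M phosphate at pH 7.4 and 5 µL of 0.25 M tris(2-carboxyethyl)phosphine. Allow 15 minutes.
3. Give the mixture five minutes with 10 µL of 0.1 M CMQT.
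4. Add 10 µL of 3 M perchloric acid and **leave the tubes on the bench for five hours**. Avoid ice, neutralization and any cleanup that removes CMQT.
5. Spin for ten minutes at 12,000 × g and 4 °C. The vials can then wait uncooled.
6. Run a C18 column with 0.1 M trichloroacetic acid, pH 1.7, raising acetonitrile from 11% to 40% in eight minutes. At 355 nm, look for HPPTCA ahead of the aminothiols.
7. Build the curve from peak heights after subtracting the unspiked pool's signal.

Because your medium contains both precursors, also process cysteine, cystine and PLP separately. None should produce a peak where HPPTCA elutes.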